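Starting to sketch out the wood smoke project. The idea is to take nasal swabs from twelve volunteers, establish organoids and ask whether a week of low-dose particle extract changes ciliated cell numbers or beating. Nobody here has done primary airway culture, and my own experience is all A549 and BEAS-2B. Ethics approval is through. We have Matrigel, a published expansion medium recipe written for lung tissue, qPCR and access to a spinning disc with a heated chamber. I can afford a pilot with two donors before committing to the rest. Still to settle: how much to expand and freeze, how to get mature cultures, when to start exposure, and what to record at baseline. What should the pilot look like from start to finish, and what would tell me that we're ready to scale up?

I'd expand as organoids, then differentiate and expose at air-liquid interface (ALI), where particles can reach the ciliated surface. Allow about three months, and try to visit an airway lab first.

Collect from the inferior turbinate with a cytology brush if your approval allows, as swabs yield fewer cells. Plate that day in 30 µl Matrigel domes with 5 to 10 µM Y-27632 and Primocin. Lung recipes generally work for nasal cells, with PneumaCult-Ex Plus in 2D as a fallback. Split every 7 to 14 days, test for mycoplasma and aim to freeze five vials of 500,000 cells per donor by passage two or three. Run the pilot from a thawed vial.

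Seed about 100,000 cells per collagen-coated 6.5 mm insert with 0.4 µm pores, allowing 18 inserts per donor. Airlift at confluence into PneumaCult-ALI, feed three times weekly and wash off mucus once or twice weekly. Expect beating around weeks two to three.

Start exposure after day 28, once beating has plateaued. At baseline, record TEER, beat frequency and beating area for every insert, and fix three. Film five preset fields at 37 °C, at a consistent interval after washing. You need at least 100 frames per second, ideally 200, so test the camera now using brightfield and a cropped field.

Run untreated, vehicle and three doses in triplicate, perhaps 1, 10 and 50 µg/cm², applied apically for a few hours daily. Use one extract batch and minimal volume, since submersion itself impairs ciliation. Afterwards, repeat the baseline measurements, measure LDH release and halve each membrane for ciliated cell counts (acetylated tubulin) and qPCR (FOXJ1, MUC5AC and CYP1A1 to confirm exposure).

I'd scale up when both donors recover from freezing, beat over roughly a third or more of the surface, hold stable TEER and give replicate frequencies within about 15%. You also need unaffected vehicle controls and a dose that induces CYP1A1 without toxicity. A ciliary effect isn't required at this stage.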